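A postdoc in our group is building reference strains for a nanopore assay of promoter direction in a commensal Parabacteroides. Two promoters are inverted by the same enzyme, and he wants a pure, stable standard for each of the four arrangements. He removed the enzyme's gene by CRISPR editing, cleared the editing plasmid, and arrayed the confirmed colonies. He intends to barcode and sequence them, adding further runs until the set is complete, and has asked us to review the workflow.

The usual approach is to genotype edited colonies until everything turns up, but editing only freezes the arrangements already present. If the culture favored one, most barcodes will report that one, whatever the read depth. An arrangement carried by one cell in a thousand would take about 3,000 independent clones to find with 95% probability.

He should first count orientations in wild-type reads. If they are balanced, independent edits may do. Otherwise, he should keep one markerless mutant and lend it the recombinase for a while, since expression from a plasmid can lift the native skew.

1. Place the intact gene and a working promoter on a replicating, nonintegrating shuttle vector. Transfer it into the mutant and maintain selection.
2. Assay orientations alongside the mutant and wild type. Move on only when both promoters show a substantial share of each direction. Grow longer or change expression if necessary.
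3. Propagate several separate lines without drug, plate, and patch until sensitive colonies appear. These should have stopped switching.
4. Barcode these colonies and type both sites. Estimate the scarcest arrangement's frequency, p, from the first batch and budget ln(0.05)/ln(1 − p) clones, about 60 at 5%.
5. Restreak several independent isolates of each type. Verify by PCR that vector and recombinase gene are gone, and confirm that orientations remain pure after passage.

His reads should span each switch so he can count inverted repeats, which can vary and may lower transcription. He should also measure both loci's RNA in each standard, since direction alone does not establish expression, and check for settling before mixing standards by optical density.

Loss of skew is documented for just one Bacteroides enzyme, so step 2 must establish it in his organism. A persistent plasmid or an absent arrangement calls for allelic exchange. If another recombinase recognizes these sites, the standards will not stay pure.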